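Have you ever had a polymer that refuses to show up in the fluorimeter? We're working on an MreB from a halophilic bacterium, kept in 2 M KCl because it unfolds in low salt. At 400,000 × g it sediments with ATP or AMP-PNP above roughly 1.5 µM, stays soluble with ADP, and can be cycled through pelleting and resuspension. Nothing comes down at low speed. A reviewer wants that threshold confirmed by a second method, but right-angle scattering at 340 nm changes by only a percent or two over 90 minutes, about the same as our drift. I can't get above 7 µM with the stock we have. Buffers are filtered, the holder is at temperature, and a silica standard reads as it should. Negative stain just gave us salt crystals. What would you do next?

I would add PEG and retry the scattering. Reversible, nucleotide-dependent pelleting is good evidence of assembly, and a halophilic actin can pellet yet scatter undetectably without a crowding agent. Most likely the filaments are short and unbundled, with the salt reducing optical contrast, and PEG probably gathers them into brighter bundles. They could also be forming before you start recording, so exchange into nucleotide-free buffer and compare matched ATP and ADP samples directly.

Pilot your highest protein concentration with and without 17.6% PEG 8000, keeping KCl at 2 M. Add 3 mM MgATP, incubate for three hours at your pelleting temperature, and read endpoints, rereading later to confirm a plateau. Check protein-free blanks for salt crystals. Your MreB may need different conditions, so adjust PEG until ATP gives a clear signal while ADP stays near background.

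Then titrate about ten concentrations from 0.2 µM upward, clustered around 1.5 µM, subtract PEG blanks, and fit the breakpoint in three independent series. Diluting preassembled polymer should give the same threshold, and agreement with PEG-free pelleting within about twofold is reasonable. Report both values as apparent, noting that crowding can shift the threshold.

If that fails, try anisotropy, because it responds to short polymers and, as a ratio, resists lamp drift. Label a little protein in high salt with Alexa Fluor 488 maleimide on an exposed cysteine, or lightly with an NHS ester, then remove free dye and preclear. Check that it cosediments with unlabelled MreB in ATP but not ADP. A round of pelleting and resuspension will select the competent molecules. Try 50 nM labelled protein with 7 µM total, ATP versus ADP, recording both anisotropy and intensity. If they differ, titrate as above.

If the dye is too mobile to report, try an environment-sensitive one such as NBD or pyrene. If your protein has tryptophan, its fluorescence is worth a quick test before any labelling. The best fallback is sedimentation velocity in an analytical ultracentrifuge, corrected for buffer density and viscosity, which resolves monomer from small polymers. Fluorescence correlation spectroscopy is better if the reviewer wants something independent of sedimentation.

For an image, fix briefly with about 0.1% glutaraldehyde in amine-free high-salt buffer, adsorb to the grid, and wash through several drops of stain to remove the salt. Or avoid the grid and look for bundles in PEG by fluorescence microscopy with about 5% labelled protein. Include an ADP control. That would show filaments, while the titration supplies the number.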